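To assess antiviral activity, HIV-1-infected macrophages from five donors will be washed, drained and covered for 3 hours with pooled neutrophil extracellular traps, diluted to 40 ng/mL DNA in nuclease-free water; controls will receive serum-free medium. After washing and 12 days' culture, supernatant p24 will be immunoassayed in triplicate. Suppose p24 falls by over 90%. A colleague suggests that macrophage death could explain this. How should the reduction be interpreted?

The traps are diluted in water, while the controls receive medium. Because the wells are drained first, this preparation will be essentially the only liquid covering the treated cells. Unless the stock makes up most of its volume, it will be severely hypotonic. A stock at 1,000 ng/mL DNA, for example, would end up as 96% water, with an osmolarity of roughly 10 mOsm/L against the normal 290.

A few microlitres of water added to a full well would be harmless, but macrophages covered in nearly pure water swell and begin to rupture within minutes. After 3 hours, most will be dead, and the wash will remove their remains. Mature macrophages divide little, so the culture will not recover in 12 days. The controls suffer none of this. Cell loss alone could therefore lower p24 by over 90%, whether or not the traps do anything, and five donors in triplicate would simply reproduce the same injury.

The reduction cannot be interpreted as antiviral activity. The colleague is very probably right about cell death, with the diluent as its cause, and normalising p24 to the few damaged survivors would not rescue the comparison.

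The traps should instead be diluted in the same serum-free medium that the controls receive, with any stock buffer matched. Viable adherent cells should be counted after treatment and on day 12. A fall in p24 with comparable numbers of living cells would then support an antiviral effect.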